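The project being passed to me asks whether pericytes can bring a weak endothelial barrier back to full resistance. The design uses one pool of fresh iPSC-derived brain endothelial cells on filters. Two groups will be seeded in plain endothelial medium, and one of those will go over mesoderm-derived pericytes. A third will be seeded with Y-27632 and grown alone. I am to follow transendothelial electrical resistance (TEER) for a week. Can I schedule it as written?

Seeding in plain medium would worry me if we wanted to claim that pericytes improve an already strong barrier. Leaving out the ROCK inhibitor Y-27632 costs fresh cells about half their peak TEER. Pericytes recover that loss but give no measurable increase in treated monolayers, so a comparison using only untreated cells would exaggerate their contribution.

Our question, though, is about restoring a weak barrier. Plain medium supplies the deficit we need, and the third group shows what full resistance is for this pool. The design fits the question, and my bench steps are these.

1. I'll coat the filters with collagen IV and fibronectin and seed all three groups at the same density.
2. I'll add 10 µM Y-27632 to the reference group only. Adding it to the other two would erase the weakness I'm meant to study.
3. At 24 hours, I'll give every insert fresh endothelial medium with no inhibitor.
4. I'll then set the co-culture inserts over pericytes, at one pericyte to five endothelial cells, still in endothelial medium. The pericytes stay in the bottom well, since seeding that many on the endothelial surface, first or together with the endothelial cells, takes away about 90% of TEER.
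5. I'll read all groups each day for seven days. The gap between the two monocultures will be my confirmation of the deficit, because weak monolayers are confluent and have normal junction staining too.
6. I'll calculate fractional recovery as (co-culture peak − untreated monoculture peak) / (reference peak − untreated monoculture peak), and plot the daily readings to see how long any recovery lasts.

A value near one will mean that the peak has been fully restored, and I'll describe it as recovery after inhibitor-free plating. I'm scheduling the experiment as written.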